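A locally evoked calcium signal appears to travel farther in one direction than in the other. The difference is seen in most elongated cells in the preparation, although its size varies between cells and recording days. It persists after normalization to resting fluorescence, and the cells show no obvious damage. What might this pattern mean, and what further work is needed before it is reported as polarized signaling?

My first suspicion would be cell geometry, although real polarization is possible. A signal has more room to travel along a cell than across it, and the same amount of calcium produces a larger concentration change in a thin region. Normalizing to resting fluorescence corrects for dye amount, but not for these effects or for differences in detectability.

I would work through the possibilities in this order:

- Test geometry in your existing data. Compare the two directions along the long axis over equal distances, and plot asymmetry against local width and distance to each tip. A calcium-insensitive volume marker helps in new recordings.
- Check the measurement. A brighter, less noisy side stays above a detection threshold for longer. Compare amplitude decay with distance and time to half peak, and check for dye saturation.
- Look for bias from the rig. Image the stimulus profile, rotate the dish 180 degrees and reverse the perfusion. An artifact follows the apparatus, whereas a cellular effect follows the cell.
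- If you load through a pipette, vary its position. It keeps supplying fresh buffer, including any calcium cage such as NP-EGTA, which may weaken signals approaching it. Confirm the asymmetry in unpatched cells loaded with AM esters, comparing directions within a loading batch at similar response sizes.
- Test for biological polarity, such as unevenly distributed ER, release channels or mitochondria. Define the axis with an independent marker, such as Golgi position, and stimulate centrally and on either side.

Reanalysis and dish rotation are the quickest first steps. If the effect survives, photorelease an inert fluorophore at the same site to see whether passive spread is similarly uneven. Then test the likeliest mechanism, for example by depleting stores with 1 µM thapsigargin, while matching the initial calcium rise, because a smaller signal can hide asymmetry.

Calculate one signed index per cell, such as the difference between the two distances divided by their sum, with direction assigned blind to the response. Use at least three independent preparations and account for recording day in the statistics.

Call it polarized signaling when it follows the cell's own axis, persists in intact cells, exceeds what shape predicts and responds to a relevant perturbation. Until then, report asymmetric calcium spread.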